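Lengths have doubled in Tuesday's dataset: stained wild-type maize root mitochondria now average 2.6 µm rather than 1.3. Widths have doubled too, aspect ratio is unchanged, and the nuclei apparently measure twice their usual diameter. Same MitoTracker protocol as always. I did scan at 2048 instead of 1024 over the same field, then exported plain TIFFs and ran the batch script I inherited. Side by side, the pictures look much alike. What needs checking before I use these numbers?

Your script is almost certainly still using the pixel size from your 1024 scans. Scanning the same field at 2048 halves the pixel width, so everything spans twice as many pixels. Plain TIFF exports often lose their calibration, and inherited scripts often have a fixed value written in. Real swelling would be very unlikely to double the lengths, widths and nuclei alike.

To confirm, open one of Tuesday's original microscope files in Fiji through Bio-Formats and read the pixel size under Image > Properties. It should be half that of your older files. Measure a nucleus and a few mitochondria by hand, and if they come out at their usual sizes, search the script for a Set Scale command or a microns per pixel constant. If the script reads the scale from the TIFF, check whether the export wrote a stale value. Should the originals be missing or also measure double, image a stage micrometer with Tuesday's objective, zoom and frame size to get the true scale.

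Once that is confirmed, lengths and widths need dividing by two and areas by four, but I would rerun the analysis for the final numbers. Any settings defined in pixels will also have behaved differently, so double the blur and background subtraction radii and quadruple the minimum and maximum particle areas. Otherwise you may count specks of noise or split single mitochondria. Overlay the outlines on a few images to check them.

For comparison with earlier experiments, the simplest route is to downsample copies to 1024 by averaging 2 by 2 pixels and run the unchanged script. A mean near 1.3 µm would also confirm the diagnosis. There should be no need to repeat the imaging.

Finally, have the script read the calibration from each original file and print it beside the results, and check any older datasets taken at a different zoom or frame size, since they may carry the same error.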